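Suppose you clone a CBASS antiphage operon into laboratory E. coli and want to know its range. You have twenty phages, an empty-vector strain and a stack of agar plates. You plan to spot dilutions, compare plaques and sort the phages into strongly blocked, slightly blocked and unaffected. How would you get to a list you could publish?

A different defense, induced BstA, often protects E. coli better in liquid than spots indicate. Whether CBASS does so is an open question, so test it. Pick one phage from each of your three groups. Split three independent cultures per phage between plaque counts and shaken, low-dose infections, titering those at two and four hours. For each assay, calculate the fold reduction against empty vector. If any phage is clearly more inhibited in liquid, put all twenty through both assays. Otherwise, stay with plates and confirm just the important weak or negative calls in liquid.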